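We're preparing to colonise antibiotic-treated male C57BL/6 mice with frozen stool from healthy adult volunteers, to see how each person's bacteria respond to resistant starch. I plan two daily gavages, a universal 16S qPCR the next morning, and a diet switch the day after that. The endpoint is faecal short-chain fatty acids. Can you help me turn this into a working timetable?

Leave the diet date open until you know when the volunteers' bacteria establish. Universal qPCR won't tell you, since it counts returning mouse bacteria just as readily.

Even for Taconic mouse microbiota gavaged into Jackson females, stool becomes donor-like only after about a week, although load recovers in a day. Between some mouse colonies, gavage fails altogether in one direction. The fast route, sharing a cage with the donor, is closed to you.

The schedule of two doses and a week's wait isn't established for human donors, males or frozen material, so test it:

1. Gavage a few recipients on two consecutive days, using the stocks and housing intended for the main experiment.
2. Collect stool over four weeks, including a candidate diet day at least a week after dosing.
3. Sequence 16S from those samples, the donor stool and untreated mice from your colony.
4. Track donor-specific variants against native ones to see whether the transfer takes or the mouse community rebounds.

Build the timetable around that time course, and introduce the starch once you have verified composition.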